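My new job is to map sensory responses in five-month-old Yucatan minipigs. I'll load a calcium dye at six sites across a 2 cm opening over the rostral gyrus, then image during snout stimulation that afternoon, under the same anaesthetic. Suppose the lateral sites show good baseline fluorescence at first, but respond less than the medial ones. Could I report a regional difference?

I'm labelling at one time and reading out at another, through a hole in a young skull. If the observable territory changed in between, I could confuse that with biology. Pooled lung references probably suffer this way, with a changing ancestry mix distorting their age curve. In these pigs, remodeling buries lateral cortex over 1–3.5 months, which is why long experiments need medial injections and a search under the lateral rim.

But bone needs weeks to do that, and I'm imaging within hours. The opening will frame the cortex that I injected. I'll spread the six sites as planned, with no medial offset and no extra drilling. If the difference repeats across animals with the usual loading controls, I can report weaker lateral responses.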